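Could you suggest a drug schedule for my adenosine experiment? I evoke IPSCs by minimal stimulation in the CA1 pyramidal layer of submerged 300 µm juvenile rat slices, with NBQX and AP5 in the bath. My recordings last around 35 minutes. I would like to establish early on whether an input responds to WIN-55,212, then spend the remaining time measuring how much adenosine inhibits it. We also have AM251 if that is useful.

You can test WIN first and leave out the AM251, provided the exposure is brief and the flow is fast. WIN is lipophilic and lingers after a ten-minute application, while AM251 would leave you testing adenosine with CB1 receptors blocked.

Run the bath at 10-12 ml/min and about 32 °C. Collect 5 minutes of baseline, stimulating every 10 seconds. Give 1 µM WIN for 2 minutes and switch it off even if the IPSC is still shrinking. Average the sweeps across the dip, failures included, and compare them with baseline stretches of the same length. A sensitive input typically loses around 40%, though this varies widely.

Wash with WIN-free solution for about 5 minutes. Start adenosine when the mean has settled within its original range. If it has not, keep washing or abandon the cell.

Reversibility has little evidence behind it, so pilot it on your rig and move WIN to the end if it fails. Because a recovered IPSC does not prove that all the drug has gone, include some adenosine-first recordings.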